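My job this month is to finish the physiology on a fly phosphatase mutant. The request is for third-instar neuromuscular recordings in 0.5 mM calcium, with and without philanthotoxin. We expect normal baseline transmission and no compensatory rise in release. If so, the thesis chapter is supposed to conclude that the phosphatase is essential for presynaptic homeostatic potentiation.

The word "essential" needs more than that one bath can give me. A mutant can induce potentiation, fail to express it at 0.5 mM, and express it fully at 1.5 mM. That is uncommon, but even a perfectly clean block wouldn't tell me whether ours is such a case.

So I need eight groups, covering mutant and control, treated and untreated, at 0.5 and 1.5 mM. Treatment will be 15 μM toxin for 10 minutes. I'll voltage-clamp every group with two electrodes in HL3 containing 10 mM magnesium. If I clamped only the high-calcium groups, the change of method could contribute to any recovery.

My readout is quantal content, the mean evoked current over the mean miniature current. Each treated group gets compared with its own untreated partner, especially since a normal baseline at 0.5 mM could turn out reduced at 1.5 mM.

The chapter will give both concentrations and report any recovery as a calcium-sensitive defect. I'll keep "essential" only for failure at both, alongside compensating controls.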